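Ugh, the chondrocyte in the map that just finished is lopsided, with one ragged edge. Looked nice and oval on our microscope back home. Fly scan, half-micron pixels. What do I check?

My first suspect is misaligned fly-scan rows, followed by drying damage, then movement in the beam.

1. Zoom in on the edge. An alternating comb pattern suggests lag or backlash, while irregular row shifts suggest missed triggers. Replot using encoder positions, or scan more slowly in one direction.
2. Compare the beamline's optical view with your home image. If it's ragged there too, it probably dried unevenly, tore or lifted, so choose an intact neighbour.
3. Repeat a quick map, swapping the fast axis if possible. Raggedness that follows the scan direction is usually instrumental. If the cell keeps changing, check the mount is tight and reduce the dose.

Also check the sulfur or scatter map after flux normalisation, since weak channels look ragged anyway. Photograph each remaining cell before and after scanning it. On some setups, even fixed, dried cells shrink during scans near 5 keV. If your photographs show this, shorten the dwell and do any low-energy maps last.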